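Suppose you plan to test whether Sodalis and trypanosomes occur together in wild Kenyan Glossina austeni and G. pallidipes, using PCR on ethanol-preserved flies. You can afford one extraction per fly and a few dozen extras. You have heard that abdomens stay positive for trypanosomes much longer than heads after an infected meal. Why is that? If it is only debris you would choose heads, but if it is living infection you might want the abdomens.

The cause is unknown. The signal could be DNA left by dead parasites, or it could be live, immature midgut infections that heads would miss. The choice can still be derived from the timing.

PCR responds to parasite DNA whether or not an infection ever establishes. Let p be the fraction of flies positive through established infection, and m the chance that any other fly is positive following a meal. The observed fraction is then

P = p + (1 − p)m.

Suppose meals come every T days, a small fraction q contain trypanosomes, and each of those stays detectable for d days. Then m is roughly qd/T. Bench experience puts d at up to about eight days for abdomens and one for heads. With T at three days, m can approach 8q/3 in abdomens but only q/3 in heads. Heads should therefore carry fewer positives that simply reflect recent feeding, which could otherwise distort an association with Sodalis.

Choose the head plus proboscis, and proceed as follows.

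1. Store flies in 95% ethanol at 4 °C, recording site, species, sex, wing-fray age and visible meals.
2. Detach each head with a fresh blade and dish, retaining the abdomen. Between flies, give forceps over three minutes in 10% bleach and rinse.
3. Freeze in liquid nitrogen, crush, column-purify and elute in 60 µL.
4. Amplify ITS1 from 20–200 ng in 10 µL (35 cycles, 58 °C annealing). Score T. vivax near 250 bp, T. brucei near 480 bp and T. congolense at 600–700 bp. Sequence representative bands and verify negatives with tsetse primers.
5. Amplify the Sodalis haemolysin gene (30 cycles, 54 °C annealing).
6. Spend the extras on paired abdomens, eluted in 100 µL. Keep heads if abdomen-only trypanosome positives follow feeding and head positives do not. Exclude freshly fed flies if both do. Dissect fresh midguts if abdomen-only positives abound regardless. Add abdomens or qPCR for Sodalis if heads miss it.

Finally, fit a logistic regression for DNA detection of each trypanosome species on Sodalis status, sex, age, a combined site-and-fly-species factor and their interactions.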